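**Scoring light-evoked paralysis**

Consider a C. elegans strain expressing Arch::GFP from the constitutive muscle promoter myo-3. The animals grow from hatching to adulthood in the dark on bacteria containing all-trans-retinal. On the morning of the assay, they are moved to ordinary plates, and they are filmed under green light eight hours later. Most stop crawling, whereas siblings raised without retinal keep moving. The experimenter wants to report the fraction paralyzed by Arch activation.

Removing retinal spoils an assay when the protein is made afterward. With heat-shock induction, Arch takes about 12 hours to become fully effective, while free retinal seems to fall short within about 6. In this strain, however, the promoter is constitutive, so Arch has been loading throughout growth. Loaded Arch can work for at least a day, which covers the eight-hour wait. Score the assay as usual. Divide the number of animals that stop by the number illuminated, and report that fraction with the light intensity, alongside the retinal-free control.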